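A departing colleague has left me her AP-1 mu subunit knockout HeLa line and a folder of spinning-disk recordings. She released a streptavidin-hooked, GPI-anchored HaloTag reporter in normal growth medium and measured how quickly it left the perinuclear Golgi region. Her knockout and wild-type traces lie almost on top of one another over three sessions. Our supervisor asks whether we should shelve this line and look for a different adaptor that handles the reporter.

Shelving it would be premature. Her traces cannot distinguish sorted export from escape in microtubule-dependent tubules, which can fully hide AP-1 loss. I will image both lines with vehicle or 10 µM nocodazole, added four hours ahead and kept on, and fit the post-peak decay times. If wild type still exports and the knockout-to-wild-type ratio grows under the drug, AP-1 contributes to microtubule-independent exit, whatever its normal share. I will also inspect untreated knockouts for surplus tubules that mix the reporter with co-released cation-dependent mannose 6-phosphate receptor, which normally travels separately.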